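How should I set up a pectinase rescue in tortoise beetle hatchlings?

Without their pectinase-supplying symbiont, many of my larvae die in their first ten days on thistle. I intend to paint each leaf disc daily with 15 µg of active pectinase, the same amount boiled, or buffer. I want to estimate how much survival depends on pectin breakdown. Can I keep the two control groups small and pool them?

Best answer: The usual plan treats boiled enzyme as equivalent to buffer, which overlooks its value as food. Your hatchlings struggle to reach protein inside thistle cells, so even 15 µg on the surface may save some.

Keep the controls separate and full-sized, and add a group receiving 15 µg of serum albumin. Unless a pilot suggests otherwise, calculate numbers with boiled enzyme and albumin midway between buffer and active enzyme. Judge pectin breakdown by how far active enzyme outperforms boiled, and judge the protein effect by how far albumin outperforms buffer.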